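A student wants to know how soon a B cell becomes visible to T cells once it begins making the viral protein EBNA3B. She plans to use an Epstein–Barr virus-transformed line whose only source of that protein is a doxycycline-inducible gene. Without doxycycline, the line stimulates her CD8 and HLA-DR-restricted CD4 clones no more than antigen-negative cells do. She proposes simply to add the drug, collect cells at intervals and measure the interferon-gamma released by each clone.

Question 1. Must she clear the cell surface before starting the clock?

No. Clearing is needed when epitopes already on display would hide the arrival of new ones, as when asking whether presentation is replenished after synthesis stops. In these B cell lines, 20 minutes on ice at pH 3.1 does that job for class II as well as class I, and the cells survive to present again. Her uninduced cells, however, are already at background with both clones. There is no earlier signal to remove, and switching the antigen on answers her question directly.

Question 2. How should she run the experiment?

She should split the culture, add doxycycline to one part and leave the other uninduced. She should sample both at the start, every few hours on the first day, and then daily for about four days. Each sample is washed and fixed on collection in 1% paraformaldehyde for 10 minutes, quenched in 0.2 M glycine for 10 minutes, and washed again. Fixation stops presentation from advancing during the overnight assay.

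She then mixes 100,000 targets with 2,000 T cells per well, testing the clones separately, and measures interferon-gamma after 18 hours. Antigen-negative targets provide the background, and responses should stay below saturation. For each clone, onset lies between the last sample at background and the first that is consistently above it.

Question 3. If the CD8 wells respond on the first day while the CD4 wells stay blank, has something failed?

No, that is the expected order. For EBNA3B in these lines, class I recognition starts within hours, whereas class II recognition takes roughly two days because delivery into that pathway is slow. Her cells have met no acid, so stripping cannot account for the lag. She should complete the induction time course as proposed and report a separate onset for each clone.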